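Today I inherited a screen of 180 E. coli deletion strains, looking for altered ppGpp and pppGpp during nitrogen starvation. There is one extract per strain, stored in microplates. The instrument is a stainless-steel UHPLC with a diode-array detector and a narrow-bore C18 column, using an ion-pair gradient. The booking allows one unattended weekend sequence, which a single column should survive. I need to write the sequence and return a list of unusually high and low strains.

With one extract per strain, anything that changes over the weekend will look like genetics. A column can keep working for hundreds of runs yet start splitting ppGpp after 30–50, most likely as it picks up divalent metals. The integrator would catch only the sharp portion, filling my second plate with false low hits. Narrower tubing and a different detector do not remove that chemistry.

I will therefore put 50 mM EDTA, pH 8.0, on a spare line, once I have checked the column's pH rating. After each block of 20 injections, the program will run 5% acetonitrile, EDTA, 5% acetonitrile again, the organic wash and ion-pair equilibration. Suggested volumes for the first three are 20, 20–30 and 30 mL on a 150 × 4.6 mm column, so I will scale by column volume.

I do not know the onset on this hardware. Every tenth injection will be pure ppGpp, and any broadening means shorter blocks.

Before Friday, I will also add realistic amounts of both compounds to pooled extract. Washing may still leave pppGpp undetectable or ppGpp on a raised baseline, in which case I must book a separate anion-exchange run.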